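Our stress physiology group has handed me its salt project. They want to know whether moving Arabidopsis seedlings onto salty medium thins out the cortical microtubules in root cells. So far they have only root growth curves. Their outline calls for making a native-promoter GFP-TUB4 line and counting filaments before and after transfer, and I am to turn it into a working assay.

A rushed count could report that root cells have lost their microtubules when the label was never in them. Wild-type GFP-TUB4 stays cytosolic in roots even without stress, although it marks shoot arrays well. With almost no filaments visible at baseline, I could equally miss a real salt effect.

What I need above all is the T166A version of TUB4. Alanine in place of threonine 166 strongly favours incorporation in roots. Collecting more wild-type lines would probably just reproduce the haze, and 35S expression would weaken seedlings before they ever met the salt.

First, I will make the substitution, counting from the tubulin initiator methionine. I will put GFP at the N-terminus of the full-length cDNA in a standard vector, with about 1.5 kb of TUB4 upstream sequence as the promoter. No special linker is required.

Next, I will examine untreated roots from about ten independent lines, in the very cells we plan to score. I want sharp filaments over low background, ideally judged beside the wild-type fusion.

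Then I will compare elongation, skewing and twisting of cell files with untransformed plants. No growth defects are reported for this design, but the evidence is qualitative, and I must not blame salt for something the marker does.

For the assay, I will draw a line across each cell, count the filaments it crosses and divide by its length, treating salt and mock transfers identically. I will stain both groups with tubulin antibody to check that GFP peaks sit on microtubules and that any disappearance reflects lost polymer.

Finally, I have to limit my claims. The mutation removes a candidate regulatory site, so this reporter alone cannot tell us whether salt acts through NEK6 or tubulin phosphorylation. Its dynamics are also unvalidated, so shrinkage and catastrophe measurements must wait for comparison with another marker.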